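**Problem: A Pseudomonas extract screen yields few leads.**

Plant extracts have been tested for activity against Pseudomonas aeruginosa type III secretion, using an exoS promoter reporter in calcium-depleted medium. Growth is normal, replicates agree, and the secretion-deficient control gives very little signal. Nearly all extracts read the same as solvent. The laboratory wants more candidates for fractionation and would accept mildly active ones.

**Likely cause:** The promoter senses secretion through feedback, which partial inhibition may not trigger. In Yersinia, limited evidence suggests that a block of roughly 70% is needed. A gentler cutoff cannot detect an unchanged signal.

**Remedy:** Calibrate in Pseudomonas by plotting reporter output against secreted protein across inhibitor titrations. Unless the reporter follows 30–50% reductions, retest every extract, including the negatives, by measuring ExoS in supernatants with an immunoassay. Calculate inhibition as 1 − (extract − null)/(solvent − null), adjusting for growth and using the secretion-deficient control as null. Fractionate reproducible, nontoxic hits.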